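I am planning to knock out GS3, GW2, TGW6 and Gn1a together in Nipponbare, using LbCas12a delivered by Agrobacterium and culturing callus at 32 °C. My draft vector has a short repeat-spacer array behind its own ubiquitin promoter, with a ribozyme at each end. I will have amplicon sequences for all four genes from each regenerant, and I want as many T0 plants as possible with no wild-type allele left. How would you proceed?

Keep the separate guide promoter, but give every crRNA its own upstream hammerhead and downstream HDV ribozyme. Join the four units in tandem by Golden Gate behind maize ubiquitin. Under your conditions, this layout gives nearly complete biallelic editing, while an array like your draft can edit poorly.

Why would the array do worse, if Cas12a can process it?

The reason is unknown. Cas12a does process arrays, but that doesn't guarantee efficient editing in these plants. Neither a dedicated promoter nor individual ribozymes alone matches the two together, although that ranking comes from a single guide set.

Labs also get differing results, so build your draft too, with identical spacers. Transform both in parallel, aiming for 30–60 independent lines each. Sequence all four genes and calculate the fraction of lines biallelic at every one.

Should both fractions be poor, test each guide alone and check the nuclease and culture temperature. Otherwise, keep your draft if it does at least as well, and adopt the individually flanked guides if they clearly win.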